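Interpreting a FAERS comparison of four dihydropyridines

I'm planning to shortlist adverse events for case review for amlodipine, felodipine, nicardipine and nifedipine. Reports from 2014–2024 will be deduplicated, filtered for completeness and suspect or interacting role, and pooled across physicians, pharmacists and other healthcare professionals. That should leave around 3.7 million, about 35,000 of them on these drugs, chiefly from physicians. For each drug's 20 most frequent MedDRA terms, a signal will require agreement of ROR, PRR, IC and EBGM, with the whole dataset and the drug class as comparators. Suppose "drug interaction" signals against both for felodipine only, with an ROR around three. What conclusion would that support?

I need to consider what else distinguishes felodipine's reports from its comparators. Reporter mix is one candidate, since pharmacists may code interactions more readily than physicians. As a rough illustration, if they did so three times as often and supplied 40% of felodipine's reports against 20% elsewhere, the ratio would rise only to about 1.3. Reaching three would take an extreme imbalance, and with these reports coming chiefly from physicians I have no reason to expect one.

Interaction reports also name at least two drugs, and I'm including the interacting role. That could favour medicines used in polypharmacy over the database as a whole. Would it cancel within the class? It wouldn't fully against intravenous nicardipine or obstetric nifedipine, but the pooled comparator should be dominated by amlodipine, taken orally by much the same patients as felodipine. Most of that bias should therefore cancel, and the signal survives the comparison.

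Felodipine's reputation for interactions wouldn't cancel, and could encourage reporters to use the term. But that reputation rests on a real difference. Extensive CYP3A4 first-pass metabolism leaves its oral bioavailability at roughly 15%, so inhibitors can raise exposure severalfold, whereas amlodipine is much less affected. Awareness may alter the size of the ratio, but the direction makes pharmacological sense, and it wouldn't change my decision to read the cases.

I'd conclude that "drug interaction" is reported disproportionately for felodipine, with about three times the reporting odds, and that it belongs on the shortlist. In review I'd look for CYP3A4 inhibitors such as azoles, macrolides and grapefruit, along with inducers, timing and consequences such as hypotension. The result doesn't measure a threefold risk in patients or clear the other three drugs, but it supports the case review I'm planning.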